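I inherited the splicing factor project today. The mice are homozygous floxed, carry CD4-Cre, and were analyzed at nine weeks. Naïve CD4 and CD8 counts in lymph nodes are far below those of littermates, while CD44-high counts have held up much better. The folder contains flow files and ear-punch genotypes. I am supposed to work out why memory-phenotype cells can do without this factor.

A pattern like this can arise when Cre misses a handful of thymocytes and their deleted neighbors fare badly. The spared cells divide in the half-empty periphery, turning on CD44 as they go. So I don't yet know that any memory cell here does without the factor. Nine weeks is long enough for replacement, and even normal CD44-high percentages wouldn't reassure me.

Ear punches only tell me what the mice inherited. I need DNA from six sorted fractions: naïve, CD62L+CD44+, and CD62L−CD44+, each for CD4 and CD8. I'll amplify the floxed and recombined alleles now, and again in older animals.

Mixed bands will call for qPCR of the floxed exon, normalized to an untouched locus and Cre-negative floxed cells. The retained allele fraction is r = 2^(−ΔΔCt), so I'll discount between r and min(2r, 1) of each subset when counting mutants.

If the CD44-high cells kept the gene, the story becomes a failure of mutants to persist or compete, with survival versus proliferation still unresolved. Until then, I'll label them by surface phenotype only.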